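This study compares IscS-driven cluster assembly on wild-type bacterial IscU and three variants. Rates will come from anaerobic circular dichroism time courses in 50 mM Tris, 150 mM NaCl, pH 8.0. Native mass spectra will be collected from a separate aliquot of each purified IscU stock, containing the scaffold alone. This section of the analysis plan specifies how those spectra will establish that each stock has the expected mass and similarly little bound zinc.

The conventional first choice is to exchange each aliquot into ammonium acetate and infuse it directly, and we will do exactly that. Acetate becomes a problem when assembly is timed in the spray solution, because it inhibits the IscS reaction. Such work calls for 200 mM ammonium formate at pH 8.0, with an optical benchmark against Tris/NaCl. Our sprayed aliquots contain no enzyme or substrates, and every rate is measured in Tris, so acetate cannot affect the kinetics.

All four samples will be analyzed at the same protein concentration with identical, mild source settings. We will deconvolute each spectrum and compare the main species with its calculated mass. Zinc-bound IscU will be identified by an increase of about 63 Da, and its intensity will be divided by the summed IscU intensity to estimate occupancy.

Any stock with appreciable zinc will be treated again with chelator, desalted and remeasured, because zinc prevents iron from binding. Stocks with the correct mass and comparably low zinc will proceed to the circular dichroism assay.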